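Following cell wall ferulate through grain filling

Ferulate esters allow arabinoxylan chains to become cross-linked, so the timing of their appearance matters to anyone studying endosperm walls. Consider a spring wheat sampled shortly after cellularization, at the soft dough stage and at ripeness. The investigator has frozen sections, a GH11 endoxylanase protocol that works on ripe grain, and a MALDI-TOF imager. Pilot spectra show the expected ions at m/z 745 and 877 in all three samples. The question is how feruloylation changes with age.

A developmental series calls for a second enzyme, acetylxylan esterase, because early arabinoxylan is densely acetylated. The reason follows from the masses of the sodium adducts:

m/z = 41.000 + 132.042 × pentoses + 42.011 × acetyls + 176.047 × feruloyls.

Five pentoses with one acetyl appear at 743.221, with an M+2 isotope near 745.228. Four pentoses with one feruloyl appear at 745.215. An ordinary TOF merges the last two, and the same happens at 877. Since the isotope is roughly 10% of its parent, while early ferulate signal can be under 1% of nonferuloylated signal, xylanase alone exaggerates early feruloylation.

Spray the two enzymes together, preferably at all ages, and incubate for three hours at 40 °C in saturated humidity. A CE6 esterase is suitable once a feruloylated standard shows that it spares ferulate. Use enough to erase the 42 Da ladders from the youngest sample. When 743 and 875 have disappeared, the remaining 745 and 877 can be mapped and divided by nonferuloylated signal to give a relative index for each age.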